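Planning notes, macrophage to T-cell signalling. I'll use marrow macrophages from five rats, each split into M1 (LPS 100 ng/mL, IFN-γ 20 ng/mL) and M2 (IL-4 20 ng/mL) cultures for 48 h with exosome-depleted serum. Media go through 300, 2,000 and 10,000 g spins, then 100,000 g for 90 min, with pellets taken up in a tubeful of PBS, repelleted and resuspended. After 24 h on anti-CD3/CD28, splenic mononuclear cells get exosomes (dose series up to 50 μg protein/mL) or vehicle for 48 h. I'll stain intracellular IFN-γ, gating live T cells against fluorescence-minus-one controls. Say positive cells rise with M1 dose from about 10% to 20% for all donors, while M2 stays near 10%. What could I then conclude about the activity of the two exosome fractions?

Let's follow what travels with the pellet, starting with the added IFN-γ and any secreted IL-12. If we leave roughly 0.1 mL behind from a 30 mL tube, each spin removes all but a three-hundredth of the soluble material. Free cytokines barely sediment, so 20 ng/mL becomes about 70 pg/mL in the wash and a few pg/mL after resuspension and dosing. Even with pooled pellets, that is small beside the nanograms per millilitre that activated splenocytes make themselves. Soluble IL-12 is washed out similarly, so neither is a likely explanation.

LPS needs a separate estimate because it aggregates and binds membranes. At a rough yield of 1 μg of vesicle protein per mL of medium, each millilitre at our top dose comes from 50 mL that originally held 5 μg of LPS. Retaining just 0.1% would give 5 ng/mL, enough to prompt splenic accessory cells to make IL-12. We don't know the actual retention. This would leave the fraction's measured activity real, but it limits which component we can credit.

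We can conclude that, at matched protein doses, the M1 fraction dose-dependently raises the proportion of IFN-γ-positive T cells in activated splenic cultures, roughly doubling it across all five donors. The M2 fraction has no detectable effect on this readout over the tested range. We can't yet say that the vesicles themselves are responsible, or that they act directly on T cells. For those claims, we would measure endotoxin, test a matching LPS dose and identically processed cell-free M1 medium, and repeat with purified T cells.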